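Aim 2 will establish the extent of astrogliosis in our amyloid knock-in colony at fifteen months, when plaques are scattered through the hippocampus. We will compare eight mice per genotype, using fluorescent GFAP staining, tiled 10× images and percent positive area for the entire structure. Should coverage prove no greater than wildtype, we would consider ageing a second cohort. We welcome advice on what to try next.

Reviewer's comment. The endpoint averages a whole structure, although the stimulus occupies only small parts of it. In that arrangement the surrounding majority governs the result, however intense the local response. Biochemists meet this when a kinase remodels only the tiny share of protein complexes that it binds, and a measurement of all the complexes shows no change.

Your small share is the astrocytes encircling plaques. The majority lies between plaques, and has the added complication that it may lose GFAP. Total coverage can consequently be less than wildtype even with conspicuous focal astrogliosis. You could spend months waiting for a response that is already there.

Experience elsewhere is inconsistent, and totals often do increase, so test this explanation before ageing more mice. Pass the same thresholded masks through a particle size filter, initially keeping objects of at least 1400 µm². Settle the cutoff on pilot overlays before comparing groups, and confirm that nearby settings give the same conclusion. Because clustered and total coverage can shift in opposite directions, commit now to reporting both for the whole hippocampus and separately for the dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.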